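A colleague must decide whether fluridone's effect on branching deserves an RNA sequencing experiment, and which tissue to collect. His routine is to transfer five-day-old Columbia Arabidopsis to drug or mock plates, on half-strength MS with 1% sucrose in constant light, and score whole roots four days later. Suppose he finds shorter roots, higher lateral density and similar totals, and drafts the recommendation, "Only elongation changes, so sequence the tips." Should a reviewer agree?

Most people would check the totals, as he does, and put the higher density down to a shorter root. That check cannot settle the matter. Under these conditions fluridone can increase emerged laterals on root that existed at transfer while reducing them on root made afterwards. Similar totals could conceal both changes, and collecting only tips would discard the tissue with the increase.

Before paying for libraries, he should repeat the transfer and mark each tip's position on the plate. After four days he should count laterals and measure length above and below the mark, comparing each zone with its mock equivalent. Extra laterals above the mark cannot be explained by a smaller denominator. Fewer below it may partly reflect reduced growth.

An increase would not yet justify framing the project around initiation, since existing primordia might simply emerge sooner. That framing needs primordium counts in cleared roots.

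The reviewer should hold the recommendation until the zones are scored. If they respond differently, he should collect them as separate RNA samples.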